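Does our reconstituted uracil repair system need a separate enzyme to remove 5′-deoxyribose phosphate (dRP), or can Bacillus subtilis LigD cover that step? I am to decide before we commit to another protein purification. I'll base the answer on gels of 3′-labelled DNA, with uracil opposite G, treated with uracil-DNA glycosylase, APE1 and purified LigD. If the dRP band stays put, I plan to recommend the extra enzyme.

These bands come from a one-nucleotide gap, which LigD must be able to fill before it detectably releases dRP. If I omit metal and nucleotide because lyase chemistry needs neither, a false negative could send us off purifying an unnecessary protein. Mn²⁺ alone would mislead me too. I'll supply 0.64 mM MnCl₂ and 10 µM CTP, then total the sealed and unsealed dRP-free products relative to a no-LigD lane. Roughly half to two-thirds release is normal. My recommendation will rest on that reaction, with filling allowed.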